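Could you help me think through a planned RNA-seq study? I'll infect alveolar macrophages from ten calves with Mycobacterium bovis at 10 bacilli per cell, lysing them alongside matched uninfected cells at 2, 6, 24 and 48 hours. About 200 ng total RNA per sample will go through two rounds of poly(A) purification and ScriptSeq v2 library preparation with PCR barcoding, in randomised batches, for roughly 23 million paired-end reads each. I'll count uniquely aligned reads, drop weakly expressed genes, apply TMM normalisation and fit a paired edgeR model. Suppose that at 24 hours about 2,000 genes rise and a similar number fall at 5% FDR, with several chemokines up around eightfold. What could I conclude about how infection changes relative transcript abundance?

Let's start with what this workflow was built for: intact, polyadenylated eukaryotic RNA, compared between samples of broadly similar composition. Bovine macrophages fit that description. Bacterial transcripts largely lack long poly(A) tails, so they are mostly removed, and the remainder should rarely align uniquely to the cattle genome.

Next we ask whether library preparation could manufacture the differences. Two poly(A) selections from 200 ng leave little material, and priming and PCR favour some sequences. But we compare each gene with itself, so those preferences largely cancel, and randomised batches keep preparation differences from tracking infection. Limited complexity mainly adds noise to the weak genes we are dropping. Markedly worse RNA in infected cultures would not cancel, but it would show in integrity scores and 3′ coverage, and nothing here suggests it. Residual biases of perhaps tens of percent could move marginal genes, but would not explain an eightfold rise.

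Then we have TMM, which needs the trimmed centre of the fold-change distribution to represent roughly unchanged genes. Out of roughly 12,000 expressed genes, we have 2,000 moving each way, leaving a large, balanced centre. Highly induced chemokines take up reads, but that is the distortion TMM corrects.

We can therefore conclude that by 24 hours infection has extensively changed relative poly(A) transcript abundance, with those chemokines up about eightfold against matched controls. We would expect around 5% of the calls, roughly 200, to be false. These are culture averages relative to the typical gene, so they include any bystander cells and do not measure absolute copies per cell.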